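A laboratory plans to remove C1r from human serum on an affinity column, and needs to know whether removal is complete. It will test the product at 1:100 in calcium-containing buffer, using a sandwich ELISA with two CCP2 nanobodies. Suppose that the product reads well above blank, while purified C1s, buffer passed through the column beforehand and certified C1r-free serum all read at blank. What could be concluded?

The assay looks for a protein among partners that can enclose it, and enclosed molecules go uncounted. In serum with calcium, these nanobodies can miss much of the C1r, probably because assembled C1 covers their epitopes. That may well happen here.

To mislead this laboratory, however, the effect would have to turn a contaminated product into a negative one. The supposed result is positive. Concealment can subtract signal but cannot supply it, and the controls exclude C1s, material shed by the column and serum background. Any hidden C1r would only strengthen the finding.

The ordinary reading is correct. C1r remains, and the batch should be depleted again or rejected.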